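How much activity can hide in a negative control? A cell line edited near a gene's start codon may still make the protein, probably from a later starting point. Used as a staining blank, it causes real signal to be subtracted from every sample.

Retina bathed in the customary synaptic blockers may still signal darkness, probably because one class of glutamate receptor partly escapes. The remaining response can then be wrongly ascribed to electrical coupling. Both baselines contain the very thing they are supposed to exclude.

**Worked case**

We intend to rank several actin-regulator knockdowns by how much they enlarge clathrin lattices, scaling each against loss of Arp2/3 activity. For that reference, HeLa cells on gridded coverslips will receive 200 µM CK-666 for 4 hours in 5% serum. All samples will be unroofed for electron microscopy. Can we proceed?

This scale is anchored to an untested zero, and activity left there shifts every comparison. The treated cells resemble the edited line or drugged retina, with branched actin as the hidden signal. Their lattices will enlarge too little, making weak knockdowns look nearly complete.

The reference needs changing, because CK-666 spares abundant branched actin at 2–10% serum. Use 0.1% for about 18 hours beforehand and during the 4 hours with 200 µM drug. Put the knockdowns and a vehicle-only group through identical media with DMSO, since serum withdrawal also enlarges lattices. Accept the reference only when scoring the micrographs shows branched networks in vehicle controls but few at treated lattices.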